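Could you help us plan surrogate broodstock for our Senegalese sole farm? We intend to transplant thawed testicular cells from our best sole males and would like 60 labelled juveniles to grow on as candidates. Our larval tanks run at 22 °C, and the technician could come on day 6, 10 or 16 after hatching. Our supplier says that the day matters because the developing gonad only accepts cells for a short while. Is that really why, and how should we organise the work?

That explanation is possible, but it hasn't been shown, and variation between cell preparations could contribute to the gap between ages. The practical choice is still clear. Book day 10, and confirm that the larvae are starting metamorphosis, at about 5.2 mm. Roughly a quarter should carry labelled cells three weeks later. Day 6 or day 16 would give you less than half as many candidates for the same work.

Allow five injections per positive, which means 300 larvae for your 60, plus extra for sampling. Label the cells with PKH26, anaesthetise the larvae for one minute in 75 mg/L MS-222 in seawater, and inject about 13 nL intraperitoneally. Rear them at 20 °C beside uninjected siblings, and expect similar survival in both groups.

At three weeks, fix the fish set aside for sampling in Carnoy's solution. Divide those with abdominal label by the number originally injected in that group, and section a few to see whether the cells are inside the gonad. Grow on the remaining fish, and select as broodstock those whose gametes prove to be of donor origin.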